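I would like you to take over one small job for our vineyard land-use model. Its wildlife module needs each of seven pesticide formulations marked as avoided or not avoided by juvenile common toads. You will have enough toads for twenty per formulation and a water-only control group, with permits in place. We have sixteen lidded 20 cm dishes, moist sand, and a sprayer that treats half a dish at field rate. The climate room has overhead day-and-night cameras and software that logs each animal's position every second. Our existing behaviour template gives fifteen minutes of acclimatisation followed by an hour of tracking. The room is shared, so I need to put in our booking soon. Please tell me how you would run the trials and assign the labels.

The template is tempting, since 160 toads in sixteen dishes make ten runs, which I could finish in a few days. But what would an hour of positions mean? To avoid a formulation, a toad must visit both halves, notice a difference and settle accordingly.

From general knowledge of toads, I expect a freshly handled juvenile to freeze or circle the wall trying to escape, perhaps for much longer than fifteen minutes. Freezing records where I put it, and circling gives about half the time on each side. Aversion may also depend on irritation building through the skin, or on movement after dark. All of these would push a repellent product towards "not avoided", while the water control looked perfectly healthy. That risk goes straight into the model.

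Would a longer trial spoil anything? Drying could drive the choice, but the dishes are lidded and the sand is moist. Residues may fade, but they also do so after field spraying. Darkness is no obstacle with these cameras. Vapour could blur the contrast between halves, although contact residue would still differ, so that only limits the label to surface avoidance. I see no good reason to stop at an hour.

I would therefore track each toad once, alone, for a full day and night. Each run would hold two animals from each of the eight groups, with the treated side randomised and the opposite half sprayed with equal water. Because a poisoned toad could simply stop where it is, I would check its responsiveness at the end and report incapacitation separately.

Successive seconds are not independent, so each animal contributes one number, its fraction of time on the treated half. I would mark a formulation "avoided" when that fraction is below half and significantly below the controls' time on their sham side, allowing for seven comparisons. The rest get "not avoided", with confidence intervals attached.

I am fairly confident the extra time is justified. The booking should cover ten 24-hour runs plus changeovers, about twelve days.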